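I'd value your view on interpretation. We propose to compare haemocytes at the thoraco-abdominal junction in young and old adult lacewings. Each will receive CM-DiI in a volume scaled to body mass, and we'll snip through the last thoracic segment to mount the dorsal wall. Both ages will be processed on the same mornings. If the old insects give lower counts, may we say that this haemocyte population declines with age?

A reviewer might first suspect unequal dosing, but scaling the injection to mass meets that objection.

The harder issue is that you would be counting beside a wound made after labelling. Cells that ignore a dye while whole may load with it when ruptured, and their light can swamp the cells of interest. The count then depends on the damage as well as on the population, and nothing ensures that two groups are equally affected.

Your scissors pass through flight muscle. If it stains, both ages will be undercounted, and if older muscle tears or stains more, you could see a decline with no loss of cells. Neither is established for lacewings, so for now you could claim only that fewer cells were visible.

The reason to check is that in mosquitoes, flight muscle broken during dissection takes up CM-DiI and conceals haemocytes in the thorax and first abdominal segment. They are better counted through the dorsal cuticle of the whole animal. In each age class, chill several labelled lacewings, spread the wings aside and count within fixed landmarks, checking that pigment or autofluorescence doesn't obscure one age more. Then dissect and recount each individual. A drop accompanied by newly bright fibres would point to masking. In that case, provided visibility is comparable, base the age comparison on intact counts throughout.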